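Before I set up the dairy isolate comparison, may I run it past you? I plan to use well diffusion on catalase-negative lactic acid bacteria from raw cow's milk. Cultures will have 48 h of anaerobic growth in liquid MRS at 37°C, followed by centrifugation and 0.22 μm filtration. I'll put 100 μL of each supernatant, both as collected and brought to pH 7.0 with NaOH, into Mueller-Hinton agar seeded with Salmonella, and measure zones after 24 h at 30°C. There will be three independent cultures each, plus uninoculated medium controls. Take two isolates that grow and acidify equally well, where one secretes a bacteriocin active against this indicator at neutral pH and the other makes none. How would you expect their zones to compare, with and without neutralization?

I'd expect both isolates to give zones as collected, with the producer's similar or somewhat larger, but only the producer to keep a zone at pH 7.0.

After 48 h in MRS, both supernatants should be around pH 4, and undissociated lactic acid inhibits Salmonella well enough to mask much of the difference. Neutralizing converts it to largely harmless lactate, leaving the bacteriocin as the active ingredient, so the producer's zone will probably shrink but persist. Could peroxide give the non-producer a zone, since these organisms lack catalase? They need oxygen to make it, so anaerobic cultures should contain too little to matter. Your uninoculated medium should give essentially no zone.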